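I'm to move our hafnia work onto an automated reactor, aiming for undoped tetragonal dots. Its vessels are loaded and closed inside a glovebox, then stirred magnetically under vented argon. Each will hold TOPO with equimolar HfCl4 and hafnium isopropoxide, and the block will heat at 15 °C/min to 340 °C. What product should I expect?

Air getting in during transfer is the familiar fear, but glovebox loading takes care of that.

Loading everything beforehand has another consequence: the chemistry is free to start while the instrument is still getting hot. An intermediate stage can then determine the outcome unless it is crossed faster than the reaction responds.

My vessels will spend about nine minutes between 200 and 340 °C, where monoclinic rods probably get their start. A flask ramped at 5 °C/min gives those rods. Nobody has established a rate that avoids them, so I suspect monoclinic product here too, and could waste whole racks.

The dependable route is to drop premixed solids into TOPO already at 340–390 °C, the hotter setting giving slightly smaller tetragonal dots. I'll make a shielded flask batch that way, under argon in the hood, with 2 mmol of each precursor and 10 g of solvent. If diffraction shows that one trial reactor batch differs, I'll stay with hot addition.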